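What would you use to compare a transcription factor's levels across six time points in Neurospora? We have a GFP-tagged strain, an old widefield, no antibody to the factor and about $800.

I'd use an anti-GFP western blot, which confirms you're measuring the full-length factor and avoids Neurospora's autofluorescence. GFP can keep glowing after its partner is degraded, so images alone could hide a decline. If you can borrow blotting equipment, $800 should cover antibodies, membrane and ECL reagent.

- Grow three independent time courses plus an untagged control. Keep lighting consistent, and stagger treatments so cultures are the same age at harvest.
- Blot the mycelia dry, grind in liquid nitrogen and extract with protease inhibitors.
- Load about 50 µg per lane, with each series on one gel, and start with anti-GFP at 1:1,000.
- Normalize unsaturated full-length bands to total protein, including any phosphorylated upper bands. Keep free GFP (about 27 kDa) on the membrane, but don't count it.

Try a dilution series of one sample first to check sensitivity and linearity. If the band is too faint, enrich with GFP beads. Save the widefield for checking nuclear localization at time points where the fusion is mostly intact.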